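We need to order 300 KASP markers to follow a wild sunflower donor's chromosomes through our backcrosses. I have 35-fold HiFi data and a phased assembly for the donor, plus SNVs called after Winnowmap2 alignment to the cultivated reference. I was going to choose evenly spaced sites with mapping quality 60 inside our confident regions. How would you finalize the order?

Ordering now risks buying assays for nonexistent SNVs. Donor sequence missing from the reference sheds reads onto similar repeats, passing both your filters and potentially harming accuracy more than polyploidy would. Remap with minimap2, which ties Winnowmap2 in humans but probably wins in divergent plants. Support is sparse, so score both against assembly-derived variants. Then simulate donor reads at 10-fold and 30-fold, and recall variants using only reads mostly from one-to-one regions. Restored precision that holds with depth implicates mismapping. Choose your 300 from assembly-confirmed SNVs, avoiding clusters that filtering removes.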